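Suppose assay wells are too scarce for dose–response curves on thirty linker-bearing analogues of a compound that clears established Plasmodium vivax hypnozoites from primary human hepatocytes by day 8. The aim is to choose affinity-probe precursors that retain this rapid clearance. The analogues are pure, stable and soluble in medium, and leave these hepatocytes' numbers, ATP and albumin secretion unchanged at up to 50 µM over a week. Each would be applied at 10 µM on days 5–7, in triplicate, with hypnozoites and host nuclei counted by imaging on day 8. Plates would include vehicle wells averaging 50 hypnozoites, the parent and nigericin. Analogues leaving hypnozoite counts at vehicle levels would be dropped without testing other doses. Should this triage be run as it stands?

The costly error in this triage would be discarding a useful precursor, since retained compounds will be examined again. An analogue that keeps the parent's rapid activity should leave few hypnozoites on day 8, so the main issue is whether such a compound could nevertheless look like vehicle.

One possibility is that killed parasites remain visible and are counted. That would matter in a search for any hypnozoite-killing activity, because slow agents can be missed at day 8. Here, however, the parent clears them by that day, and rapid clearance is the very property sought. The parent and nigericin wells will show whether it is detectable on each plate under this schedule.

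Another is inadequate exposure. Purity, stability and solubility dispose of the trivial causes. A linker could still impair cell entry, speed hepatocyte metabolism or weaken binding, so a negative would not prove loss of target affinity. Yet an analogue doing nothing at 10 µM over the treatment period is a poor starting point for a probe, as higher concentrations invite nonspecific labelling. Missing activity confined to lower doses would require a reversed dose response, and its likeliest causes, precipitation and host effects, are countered by the stated data.

Chance is also unlikely to hide clearance. Three wells provide about 150 hypnozoites, with a Poisson error near 8%. Even if well-to-well variation doubled or tripled that, substantial clearance would remain distinct from vehicle. Dropping only analogues at vehicle levels also spares those with clear partial activity.

Conversely, host damage could mimic clearance, but cell numbers, ATP and albumin are unchanged at five times the dose for longer than the exposure. Counting host nuclei checks this again in the infected cultures.

The screen will not rank potency or prove a shared target, but this selection requires neither, and extra doses would consume scarce wells with little prospect of changing it. I recommend running the triage as it stands.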